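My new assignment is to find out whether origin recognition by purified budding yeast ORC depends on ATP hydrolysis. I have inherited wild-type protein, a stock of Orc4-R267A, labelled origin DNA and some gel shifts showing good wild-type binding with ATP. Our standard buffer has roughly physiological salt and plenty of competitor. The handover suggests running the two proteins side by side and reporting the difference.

That difference would answer the question only if the mutation left binding intact. Its reputation comes from footprinting in mild buffer. In gel shifts at 150 mM KCl and 0.3 mg/ml competitor, I should expect ATP to improve wild-type binding about sevenfold and do nothing for the mutant. I could easily mistake that for a hydrolysis requirement.

What I really need is wild type with ATPγS, which should bind about as well as with ATP. I will check turnover in long incubations and leave out Cdc6 and Mcm2–7, since the analogue inhibits them too.

The mutant's defect rests on a single origin, so I will check ours. Both proteins get ATP, ATPγS or no nucleotide, with apyrase added to the last mixture before ORC. An Orc1 Walker A mutant and a disrupted-site probe will be my controls.

Using the single-ORC band, I will compute shifted/(shifted + free) and scale to wild type with ATP on that gel. Below saturation, a plus-ATP to minus-ATP ratio near one means lost stimulation. If the mutant fails while wild type with ATPγS binds, I cannot blame missing hydrolysis.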